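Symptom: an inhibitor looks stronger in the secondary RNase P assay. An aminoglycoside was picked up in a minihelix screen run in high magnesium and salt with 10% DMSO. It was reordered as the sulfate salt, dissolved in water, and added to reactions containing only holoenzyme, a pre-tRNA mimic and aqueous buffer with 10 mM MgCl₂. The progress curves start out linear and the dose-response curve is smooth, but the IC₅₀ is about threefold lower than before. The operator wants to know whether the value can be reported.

Assessment: When cleavage is unexpectedly weak after this change of assay, DMSO carried over from the screening recipe is a leading suspect. An enzyme that withstands 30% with a minihelix in high salt may withstand only about 2% under more native conditions. Here, however, the stock was made in water and the reactions contain no DMSO. A solvent titration or a switch to PEG 200 would accomplish nothing.

Action: Analyze the curve in the ordinary way. Divide each initial rate by the rate without inhibitor, fit against log dose, and report the IC₅₀ together with the substrate and buffer used. A threefold shift is unremarkable, since potency can move severalfold or more in either direction when assay conditions change.

Then complete the routine checks for any hit. Run the products on a denaturing gel to confirm that the fluorescence reflects cleavage. Test for direct binding to the enzyme and for dose-dependent displacement of substrate. Because aminoglycosides bind many RNAs, also check whether this one simply binds the substrate.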